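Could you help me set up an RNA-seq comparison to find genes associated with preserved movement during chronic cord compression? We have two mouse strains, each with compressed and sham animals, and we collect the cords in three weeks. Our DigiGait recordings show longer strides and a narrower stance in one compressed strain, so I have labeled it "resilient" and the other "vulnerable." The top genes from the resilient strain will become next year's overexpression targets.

Verify those labels before collecting tissue. Your "vulnerable" strain could have better motor capacity but more pain, and its guarded walking would invert your gene list. Run von Frey and tail flick tests alongside gait now. At the endpoint, measure swim speed, which minimizes paw loading, and rotarod latency. Avoid earlier rod training, as exercise might alter progression. Assign labels from those two tests relative to each strain's shams, keeping sensitivity as a separate trait. Poor gait with hypersensitivity and better performance suggests guarding. That link is only lightly supported, so check whether a non-sedating analgesic improves gait.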